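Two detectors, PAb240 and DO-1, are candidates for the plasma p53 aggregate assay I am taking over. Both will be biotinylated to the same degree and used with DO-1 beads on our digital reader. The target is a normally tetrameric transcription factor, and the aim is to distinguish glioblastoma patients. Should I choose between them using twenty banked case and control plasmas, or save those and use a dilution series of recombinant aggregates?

Unequal labelling could make either contest unfair, but the biotin levels will be matched.

More important is that the convenient test material leaves out something the finished assay must ignore. Purified target shows how brightly a reagent responds, but says nothing about its response to the normal protein. That omission matters when the normal protein has repeating subunits, since one antibody can then both catch and label it.

DO-1 detection is the stronger on recombinant aggregates, so the dilution series would steer me towards it. In plasma it also lights up controls, probably through native dimers and tetramers. I would have saved twenty samples and chosen an assay that barely distinguishes anyone.

The banked plasma is worth spending. PAb240 binds a site buried in properly folded p53 and, despite its smaller signal, gives far better separation. To confirm that in our hands, I will take ten cases and ten identically collected controls, mix 20 µL of each sonicated plasma with 80 µL diluent, and capture for thirty minutes at 30°C. Each detector gets ten minutes at 0.3 µg/mL. Recombinant aggregates will serve only as a positive control, and the winner must put patients above controls and controls near the blank.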